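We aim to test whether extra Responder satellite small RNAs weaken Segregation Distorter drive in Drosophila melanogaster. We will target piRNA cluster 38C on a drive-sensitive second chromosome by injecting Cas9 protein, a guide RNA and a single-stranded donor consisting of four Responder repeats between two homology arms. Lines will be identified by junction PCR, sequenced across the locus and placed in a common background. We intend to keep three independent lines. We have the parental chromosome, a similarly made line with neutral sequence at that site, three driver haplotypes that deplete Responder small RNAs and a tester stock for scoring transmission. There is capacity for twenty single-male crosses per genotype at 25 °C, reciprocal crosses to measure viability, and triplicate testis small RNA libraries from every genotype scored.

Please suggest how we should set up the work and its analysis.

The comparison depends on the edited and control chromosomes being equally sensitive to drive apart from their small RNAs. The neutral insertion reasonably covers disruption of 38C, and reciprocal crosses address viability because drive occurs only in males. The four added repeats could act as a target themselves, but they should count for little beside the hundreds or more on a sensitive chromosome.

That native array is my main concern. Sensitivity depends strongly on Responder copy number, and tandem arrays can expand or contract. Each line descends from a single chromosome, which may have carried a variant array already or acquired one during editing. Only the experimental lines encounter a donor homologous to the satellite, so the neutral line does not cover that possibility. I cannot say how likely a change is, but a contraction would weaken drive exactly as the hypothesis predicts. Sequencing 38C would miss it, and backcrossing is unlikely to replace a pericentromeric array so closely linked to the insertion. Three independent lines help, though they could share a bias.

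The insert might also produce too little RNA in the presence of a driver. The planned libraries should reveal this, provided Responder reads are normalized to something independent, such as miRNAs. Unchanged drive without an RNA increase would leave the hypothesis untested.

Before the crosses, I would measure native Responder copy number by quantitative PCR in every candidate line and both controls, keeping three insertion lines and a neutral line that match the parent. Then test all five chromosomes against each driver with twenty males per genotype, alongside the reciprocal crosses and libraries. Analyze viability-corrected transmission with an overdispersed binomial model, treating males as replicates within lines. Lower driver transmission across the matched lines, together with increased Responder small RNAs, would support the hypothesis.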